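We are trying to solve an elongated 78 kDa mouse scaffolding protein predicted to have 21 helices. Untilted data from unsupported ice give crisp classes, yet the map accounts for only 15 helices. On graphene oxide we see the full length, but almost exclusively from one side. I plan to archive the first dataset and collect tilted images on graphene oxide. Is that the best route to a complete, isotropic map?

Writing off the first dataset would mistake its majority for all its particles. It may contain a minority of whole molecules in the orientations you lack.

Process the graphene oxide data separately to learn what the vulnerable end looks like. Then reopen the full unsupported stack, rejects included, and remove the heavily populated partial classes. Repeat 2D classification with more classes, adjusting the number until no further complete views emerge. Keep even small classes showing secondary structure and that end. Favor this selection over 3D classification, which can distinguish whole from partial molecules less accurately.

If the orientations are complementary, merge the intact sets, remove duplicates and refine. Check coverage, directional resolution and all 21 helices, tightening the selection if the end fades.

The evidence comes from a single protein, so measure your own yield. If useful views are scarce, collect more untilted images in thin unsupported ice on holey gold, with micrographs required equal to particles needed divided by intact particles per micrograph. If complementary views are absent, try a small 30–35° set. Tilting costs signal, so continue only if the map improves.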